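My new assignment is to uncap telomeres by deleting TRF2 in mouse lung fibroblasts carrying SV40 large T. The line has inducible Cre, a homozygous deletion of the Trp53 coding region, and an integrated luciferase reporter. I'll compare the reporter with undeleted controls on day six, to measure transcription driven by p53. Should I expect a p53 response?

A supposedly inactive protein under prolonged stimulation makes me pause, since a little surviving activity can do a lot. An accepted fly null for the receptor Draper still makes some protein, which probably keeps neuronal pruning going. Likewise, ordinary large T fibroblasts induce p53 targets after TRF2 loss, probably because some p53 escapes restraint.

But escape requires protein, and this line has no coding sequence from which to make it. However strong the damage signal, there is no p53 to activate.

I can treat these cells as p53-null on the strength of their genotype, and I expect no p53-driven induction. I'll run the reporter as planned, with the usual normalization and undeleted controls.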